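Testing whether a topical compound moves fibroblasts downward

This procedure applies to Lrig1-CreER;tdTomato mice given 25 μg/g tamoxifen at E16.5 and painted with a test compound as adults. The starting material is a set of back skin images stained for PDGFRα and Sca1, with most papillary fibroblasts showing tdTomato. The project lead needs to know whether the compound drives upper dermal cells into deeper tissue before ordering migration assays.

1. Confirm labelling efficiency in a pilot litter, because it sets the baseline. Sparse recombination marks chiefly arrector pili and dermal papilla. Efficient recombination also marks plentiful sheath cells, reticular fibroblasts and a few Sca1+ cells in the fat, all without treatment. Deep label alone therefore cannot demonstrate movement.
2. Include identically induced, vehicle-painted mice at the same hair cycle stage. This is the essential control, as the normal reticular fraction is poorly established.
3. Calculate tdTomato+ PDGFRα+ cells divided by total PDGFRα+ cells for each compartment and mouse. Keep sheath cells apart, since follicles carry them deep into the skin.
4. Identify adult lower dermal cells with Sca1, because Dlk1 protein has gone by then.
5. Judge leakiness from uninduced mice. Excluding animals for reticular label would discard successful inductions.
6. Subtract the mean vehicle reticular fraction from the treated mean, with a confidence interval based on mice. Consider migration assays if there is a convincing excess, remembering that proliferation of resident labelled cells could also produce one.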